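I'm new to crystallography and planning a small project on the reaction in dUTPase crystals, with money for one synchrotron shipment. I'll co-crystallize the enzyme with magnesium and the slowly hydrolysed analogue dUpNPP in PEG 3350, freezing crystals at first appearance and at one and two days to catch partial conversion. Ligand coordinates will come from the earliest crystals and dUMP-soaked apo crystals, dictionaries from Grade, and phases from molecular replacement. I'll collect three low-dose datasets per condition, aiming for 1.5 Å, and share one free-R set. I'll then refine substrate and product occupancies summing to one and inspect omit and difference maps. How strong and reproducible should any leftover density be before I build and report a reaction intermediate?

No peak height would be enough alone, because an error in your two-state model can leave density just as strong and repeatable as an intermediate would. A peak near 4 to 5 sigma in all three crystals makes noise unlikely, but says little about what produced it. Low doses make radiation damage a lesser worry, while omit maps and a shared free-R set reasonably cover model bias and overfitting.

The larger risk lies in your reference states. dUMP soaked into an apo crystal need not sit like dUMP made in place, beside magnesium and the departing imidodiphosphate. A shifted product phosphate, or a partly occupied metal or water, could leave a peak along the line of attack, exactly where you would expect an intermediate. Your earliest crystals may also contain some product or a second substrate conformation, and forcing occupancies to sum to one misdescribes any sites that have emptied. I think these explanations are likelier than an intermediate, since direct attack by water should pass through a transition state far too brief to accumulate, even with a slow analogue.

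Time can help separate them. Density belonging to substrate should fade with it, density belonging to product should generally persist, and an intermediate should be gone once the substrate is spent. A series ending at partial conversion cannot show that last difference.

Keep your plan, but start some drops several weeks early and ship three of those aged co-crystals, judging full conversion by loss of the bond between the alpha phosphate and bridging nitrogen. Use them as your product reference, and refine without forcing the occupancies to total one. Build a tentative intermediate only if the peak survives this in every replicate, is absent from the aged crystals, and cannot be fitted by water, magnesium or another pose of either ligand. Otherwise, report a substrate and product mixture with the remaining density unassigned.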